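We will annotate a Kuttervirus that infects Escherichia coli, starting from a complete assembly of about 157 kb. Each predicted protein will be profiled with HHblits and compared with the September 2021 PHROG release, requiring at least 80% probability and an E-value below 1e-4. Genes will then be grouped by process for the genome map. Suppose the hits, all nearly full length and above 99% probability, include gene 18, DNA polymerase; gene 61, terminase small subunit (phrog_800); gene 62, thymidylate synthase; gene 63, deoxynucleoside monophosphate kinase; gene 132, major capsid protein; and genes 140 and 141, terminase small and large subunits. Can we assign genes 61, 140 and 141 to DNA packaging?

Nearly full-length matches above 99% probability make chance similarity or a single shared domain unlikely explanations for any of these hits. However, those scores establish membership of a protein family. Transferring the function also requires that the family was labelled correctly, and a PHROG label can be inherited from annotations of a few members without experimental support. A stricter threshold would not catch such an error.

Genes 140 and 141 have independent support. They form the expected adjacent small and large subunit pair, and lie near the major capsid gene, as packaging genes commonly do in these T4-like genomes. Nothing here argues against them.

Gene 61 is different. A tailed phage normally needs just one small terminase subunit, and gene 140 already fills that role. Large phage genomes do scatter related genes, so distance alone would not exclude it, but this would be a second small subunit, about eighty genes from the large one, and directly beside two nucleotide metabolism genes. With a complete assembly of the expected size, a misjoin is an unlikely explanation.

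Those neighbours also suggest an alternative. Kutterviruses and their relatives replace some thymine with hypermodified bases derived from 5-hydroxymethyluracil. In such phages, a thymidylate synthase homologue can be a dUMP hydroxymethylase, with a monophosphate kinase helping to supply the modified nucleotide for replication. Gene 61 could therefore be another enzyme of that pathway, in a family carrying the wrong label. That is an inference from context, as I cannot confirm what the members of phrog_800 actually do.

Assign genes 140 and 141 to DNA packaging, but leave gene 61 out, because there is a substantial risk that its terminase label is wrong. Map it as unknown function, noting the PHROG match, and search it against Pfam and PDB profiles to see whether a role in DNA modification is supported.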